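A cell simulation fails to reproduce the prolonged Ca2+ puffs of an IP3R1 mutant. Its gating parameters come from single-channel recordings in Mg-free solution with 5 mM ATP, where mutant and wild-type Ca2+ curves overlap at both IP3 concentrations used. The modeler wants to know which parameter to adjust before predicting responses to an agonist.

Such curves come from channels saturated with free ATP, which can completely hide weakened Ca2+ inhibition even when IP3 is varied. The model may have inherited that false match. Before adjusting anything, record both genotypes at 100 µM ATP, near its EC50, with 1 µM IP3 and no Mg2+. Buffer and measure free Ca2+ across the curve, including 30, 100 and 300 µM, because inhibition shifts rightward. Refit the model to these data, keeping 5 mM ATP as a second condition. Masking is documented for only one site, so compare both conditions for yours.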